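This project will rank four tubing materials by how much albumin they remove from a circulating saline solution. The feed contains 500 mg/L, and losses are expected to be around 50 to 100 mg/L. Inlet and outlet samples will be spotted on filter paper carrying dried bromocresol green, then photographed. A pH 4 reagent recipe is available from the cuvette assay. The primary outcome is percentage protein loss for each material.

Small losses require a steep calibration, so spot conditions will be settled before ranking. We will begin with 2.5 mM dye in 10 mM citrate at pH 5, because the cuvette pH can give a two- to threefold shallower slope on paper. As that estimate rests on limited evidence, triplicate standards at pH 4, 5 and 6 will determine the steepest red-channel response that remains linear across our concentrations, regardless of blank colour. Citrate will be increased only if spiked samples require it, since excess flattens or bends the curve. Loss will be calculated as 100 × (inlet − outlet)/inlet.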